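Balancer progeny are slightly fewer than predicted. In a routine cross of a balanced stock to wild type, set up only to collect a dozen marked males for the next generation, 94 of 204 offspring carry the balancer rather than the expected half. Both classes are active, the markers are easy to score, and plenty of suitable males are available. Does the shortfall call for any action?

No action is needed. The expected count is 102 out of 204, with a standard deviation of about 7, so 94 is well within ordinary sampling variation. A departure at least that large in either direction occurs in roughly three out of ten such crosses. Balancer carriers can also be slightly less viable or slower to eclose, but even a real deficit of this size would not affect a cross meant only to supply males.

Collect the dozen marked males, plus a few spares, and set up the next generation. There is no reason to recount or repeat the cross.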